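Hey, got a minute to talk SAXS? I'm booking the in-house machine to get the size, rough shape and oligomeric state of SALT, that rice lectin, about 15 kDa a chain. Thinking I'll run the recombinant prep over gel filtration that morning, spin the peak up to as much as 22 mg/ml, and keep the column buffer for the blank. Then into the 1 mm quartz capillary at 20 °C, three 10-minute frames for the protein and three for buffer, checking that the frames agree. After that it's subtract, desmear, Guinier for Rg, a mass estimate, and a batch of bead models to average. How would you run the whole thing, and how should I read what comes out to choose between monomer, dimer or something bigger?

The number I'd size up first is 22 mg/ml, which is about 1.5 mM in chains and roughly 2% of the volume. Excluded volume at that level lowers forward scattering by roughly 10–15% and trims the apparent Rg. With around 150 mM salt screening the charges, that is well short of the twofold mass difference between monomer and dimer, though it can bias bead models.

Concentrating could also promote association or aggregation. Fresh gel filtration and a hard spin make serious aggregation less likely, but agreeing frames only show that nothing changed during exposure. Diluting some stock to about 10 and 5 mg/ml checks this cheaply. Apparent mass rising with concentration indicates association, while a modest fall indicates repulsion. Radiation damage is unlikely in 30 minutes at in-house flux, and your frame comparison covers it.

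I'd go ahead with your plan, including those dilutions and longer counts for the weakest. Rinse the concentrator first, spin the sample before loading, measure its final concentration, and run the column buffer in the same capillary. Subtract, desmear, and fit the Guinier region to qRg of about 1.3, watching for a low-angle upturn. Check that P(r) gives a matching Rg. Estimate mass both from I(0)/c against water or a protein standard and from a concentration-independent method such as the volume of correlation.

As rough guides, a monomer should give 15 kDa and an Rg near 1.5 nm, a dimer 30 kDa and 2.0–2.3 nm, and a tetramer 60 kDa and 2.6–3 nm. Let mass decide, with Rg as support. A steady value around 26–34 kDa means dimer, whereas an intermediate value that climbs with concentration suggests an equilibrium. Build bead models from the merged or zero-concentration curve, without imposed symmetry at first, and treat their average as a rough envelope. This should comfortably distinguish the states you care about.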